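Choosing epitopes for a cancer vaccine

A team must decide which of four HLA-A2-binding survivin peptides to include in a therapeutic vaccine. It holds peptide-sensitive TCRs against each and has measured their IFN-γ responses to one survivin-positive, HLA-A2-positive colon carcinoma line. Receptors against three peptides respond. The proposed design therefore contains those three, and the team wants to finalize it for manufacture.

Omitting the fourth epitope is premature. One line may present too little for modest-avidity receptors, however well it presents neighbouring epitopes. Retest with full-length survivin at low and high levels in two unrelated HLA-A2-positive backgrounds, with controls establishing antigen dependence. Measure killing and IFN-γ. Any specific response keeps the epitope eligible, pending confirmation on unmodified tumour cells. Evidence for such misses is limited and comes from hepatitis B, so check the explanation by comparing doses within a background, and backgrounds at similar antigen and HLA levels.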